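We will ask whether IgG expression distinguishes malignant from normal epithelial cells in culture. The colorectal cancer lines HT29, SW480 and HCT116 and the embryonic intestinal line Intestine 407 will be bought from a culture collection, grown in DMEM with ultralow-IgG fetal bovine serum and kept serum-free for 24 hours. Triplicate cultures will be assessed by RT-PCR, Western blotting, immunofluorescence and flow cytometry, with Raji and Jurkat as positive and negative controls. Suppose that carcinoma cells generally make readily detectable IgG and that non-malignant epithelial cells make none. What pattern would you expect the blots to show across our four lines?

The prediction depends on whether each line is what its description implies. HT29, SW480 and HCT116 are established colorectal carcinoma lines, and a fresh mix-up in authenticated collection stocks is unlikely. Under the stated supposition, all three should make IgG.

Intestine 407 is different. Although originally described as derived from normal embryonic intestine, it is a known HeLa derivative, and the distributed stocks carry HeLa genetic markers. Buying a new vial does not help, because the replacement occurred early in the history of the line. The intended non-malignant comparator is therefore a cervical adenocarcinoma, and the supposition covers carcinoma cells generally.

Uptake of bovine IgG could also put bands in every lane, but ultralow-IgG serum, the serum-free interval and human-specific antibodies should make that contribution small. Human transcripts detected by RT-PCR would provide a separate check.

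The blots should therefore show IgG in all four lines, including Intestine 407, with heavy chain near 50 kDa and light chain near 25 kDa under reducing conditions if both are probed. Intensities may differ, but three positive lanes and one negative lane would not be expected. This pattern could wrongly suggest that IgG fails to distinguish malignant from normal epithelium, when no normal epithelium was tested. Intestine 407 should be replaced with primary colonic epithelial cells or normal colon organoids, checked for freedom from plasma cells, and the lines authenticated by STR profiling. Under the supposition, that true normal comparator would be negative.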